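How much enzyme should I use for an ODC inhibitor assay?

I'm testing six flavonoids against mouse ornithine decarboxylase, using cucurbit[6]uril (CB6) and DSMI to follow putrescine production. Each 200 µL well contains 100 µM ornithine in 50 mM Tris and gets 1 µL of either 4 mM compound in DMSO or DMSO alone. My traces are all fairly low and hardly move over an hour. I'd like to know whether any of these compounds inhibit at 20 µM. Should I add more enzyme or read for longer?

That 1 µL in 200 µL is 0.5% DMSO, about a hundred times what this reporter comfortably tolerates. The solvent takes the dye's place in CB6 before any putrescine is made. As a guide, relative signal equals 1/(1 + DMSO%/0.056), so you start with around 10%. More enzyme or time cannot help much when so little dye is left to displace, and your vehicle control suffers the same loss.

Start by confirming this. Run a DMSO series from zero to 0.5% on the complex and on DSMI by itself. Only the complex should fade. Record how far saturating putrescine lowers each reading, and take the highest solvent level that preserves that drop as your limit. Expect about 0.005%, though support for that number is limited and your conditions may shift it.

You could keep continuous readings with aqueous stocks, but many flavonoids dissolve poorly in water, and 20 µM at 0.005% would need a 400 mM DMSO stock. I would therefore leave the reporter out of the reaction. At intervals, transfer 2 µL into 198 µL of CB6/DSMI and read immediately. That provides the required dilution of 0.5 divided by 0.005.

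You will then have 1 µM putrescine at the very most. Build a standard curve in the same substrate and solvent background, and let it decide your enzyme amount, ornithine level and timing. Bear in mind that added ornithine can hide a competitive inhibitor. Dropping to 10 mM Tris improves the response if your pH is stable, but you still need the dilution. If the product proves too scarce, try fluorogenic labelling with DAB, which is said to withstand far more DMSO.

Before scoring, omit enzyme and verify that vehicle wells nearly match solvent-free ones, both before and after a putrescine spike. Check each flavonoid without enzyme as well. After that, sustained brightness is evidence of inhibition.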